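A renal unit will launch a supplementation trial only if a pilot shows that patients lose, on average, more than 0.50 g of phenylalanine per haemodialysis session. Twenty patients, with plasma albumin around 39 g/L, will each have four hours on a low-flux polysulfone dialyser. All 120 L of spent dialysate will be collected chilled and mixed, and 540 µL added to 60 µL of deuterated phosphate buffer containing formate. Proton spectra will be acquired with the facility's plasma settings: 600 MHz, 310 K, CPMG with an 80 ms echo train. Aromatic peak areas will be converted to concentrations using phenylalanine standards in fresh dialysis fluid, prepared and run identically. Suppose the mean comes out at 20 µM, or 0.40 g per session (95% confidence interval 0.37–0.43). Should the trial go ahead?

The conversion holds: 20 µM in 120 L is 2.4 mmol, or 0.40 g. Reaching 0.50 g would take about 25 µM, so I need to know whether the method could miss a fifth of the true loss.

Phenylalanine first leaves the blood across the membrane. Any that stays bound to plasma albumin returns to the patient and is not lost. Some could stick to polysulfone, but I cannot see a dialyser retaining 100 mg of a small, soluble amino acid. The rest enters the dialysate, all of which is collected and mixed, so changing concentrations during the session do not matter. Bacteria could consume it in the tank, but chilling makes substantial loss over four hours unlikely.

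In the tube, buffer dilutes the sample by a tenth, and the standards are diluted equally. The plasma settings give me more pause. Phenylalanine that associates with albumin relaxes quickly and loses signal during an 80 ms echo train, so plasma can read low against protein-free standards. But the 39 g/L is on the blood side of a low-flux membrane, which passes essentially no albumin. Phenylalanine is therefore free in both samples and standards, and their relaxation and saturation losses should cancel. Formate likewise has no protein to bind.

At integration, other uraemic solutes, particularly phenylacetylglutamine, could contribute to the aromatic peaks. That would inflate the estimate, however, putting the true loss even further below the threshold.

I find no credible route to an underestimate of the required size, and even the upper confidence limit of 0.43 g falls well short. I am confident that the pilot has not met the unit's criterion, and the trial should not go ahead.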